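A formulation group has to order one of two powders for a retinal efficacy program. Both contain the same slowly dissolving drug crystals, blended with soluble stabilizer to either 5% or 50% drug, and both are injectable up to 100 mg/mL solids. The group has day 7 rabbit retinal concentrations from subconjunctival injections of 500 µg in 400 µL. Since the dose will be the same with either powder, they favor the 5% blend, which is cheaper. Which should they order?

Retinal concentrations arise from drug that dissolves, escapes removal by conjunctival blood and lymph, and crosses the eye wall. If a and b are the inward and competing clearances, the inward share is a/(a + b). Spreading a depot may raise a, but it may also raise b and exhaust the crystals sooner. More coverage therefore need not help, and a compact depot can leave several times more drug in the retina after a week.

That makes loading important. A dose D at drug fraction f requires D/f of powder, so at maximum solids concentration C the smallest volume is D/(fC). The 5% blend needs 100 µL, whereas the 50% blend needs 10 µL. The richer blend is the provisional choice.

Because the mechanism is unproven and the supporting data are few, confirm that choice before ordering in bulk.

First, assay 10 µL shots from the needle to show that settling and dead space do not spoil the dose. Then compare 10 and 400 µL using equal masses of the 50% powder, changing only the saline. Inject posteriorly and log reflux.

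Plan for a difference of roughly 3- to 20-fold. Estimate s, the standard deviation of natural-log concentrations, from the existing data. Detecting a ratio R with 80% power at two-sided 5% significance takes about 1 + 16(s/ln R)² rabbits per arm, or ten if s = 0.8 and R = 3.

Set assay sensitivity for the dilute arm and include active metabolites. For a melanin binder, use pigmented rabbits and dissect retina away from choroid and pigment epithelium. Sample early and late, including the injection site, to distinguish immediate dose loss from quicker clearance.

Finally, if price still favors the 5% blend, test it directly at 100 µL. No scaling law permits interpolation, and larger eyes will probably show lower levels with either powder.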